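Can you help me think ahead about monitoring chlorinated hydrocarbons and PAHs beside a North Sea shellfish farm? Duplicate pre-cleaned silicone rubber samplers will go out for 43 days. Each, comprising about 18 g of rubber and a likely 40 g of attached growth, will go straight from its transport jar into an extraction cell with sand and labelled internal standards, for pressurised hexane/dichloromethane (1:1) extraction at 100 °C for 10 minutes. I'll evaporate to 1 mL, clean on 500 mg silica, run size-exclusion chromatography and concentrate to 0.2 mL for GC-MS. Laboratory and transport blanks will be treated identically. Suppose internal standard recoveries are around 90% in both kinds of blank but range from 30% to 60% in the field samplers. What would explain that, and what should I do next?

Silicone absorbs dissolved hydrophobic compounds, but hot hexane/dichloromethane also extracts anything growing on it. Forty grams of growth could contribute roughly hundreds of milligrams of lipid, overwhelming 500 mg of silica, plus water that hinders extraction.

Fouling therefore best explains your low, variable recoveries, since the blanks share the rubber and procedure but lack growth. Internal standards cannot fully correct this, because the organisms also contribute their own pollutants.

At retrieval, scrub the samplers in site water, then briefly rinse with ultrapure water and blot dry before extraction. Treat blanks likewise. Cleaning just one of a duplicate pair would confirm the cause. Already extracted, fouled samplers won't give reliable dissolved concentrations.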